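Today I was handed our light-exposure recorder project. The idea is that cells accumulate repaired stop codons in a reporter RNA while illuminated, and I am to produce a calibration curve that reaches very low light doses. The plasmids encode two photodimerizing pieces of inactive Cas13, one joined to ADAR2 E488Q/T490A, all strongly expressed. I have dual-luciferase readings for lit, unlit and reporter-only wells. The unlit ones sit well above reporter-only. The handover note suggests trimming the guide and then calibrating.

Dark editing will limit my sensitivity, and trimming probably won't remove much. This abundant, hyperactive deaminase can edit without guidance, and the double mutation boosts leak as well as output. At matched enzyme expression, I'll measure reporter alone (R), reporter plus deaminase piece without guide (A), and the full system unlit (D) and lit (L). If (A−R)/(D−R) is large, I'll compare wild-type and hyperactive variants, keeping the best L/D with enough editing. Only then will I tune guides and calibrate, using D as my zero-dose reading.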